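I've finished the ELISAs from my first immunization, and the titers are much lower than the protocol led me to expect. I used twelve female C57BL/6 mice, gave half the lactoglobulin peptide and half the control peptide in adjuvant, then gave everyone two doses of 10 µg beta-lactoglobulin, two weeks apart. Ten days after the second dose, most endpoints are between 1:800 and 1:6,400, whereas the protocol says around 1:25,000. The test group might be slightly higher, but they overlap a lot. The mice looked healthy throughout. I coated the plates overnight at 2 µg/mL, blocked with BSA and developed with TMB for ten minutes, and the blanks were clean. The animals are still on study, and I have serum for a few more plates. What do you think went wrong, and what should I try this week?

My best bet is that nothing went badly wrong. Endpoints of 1:800 to 1:6,400 are plausible after two 10 µg doses, especially if the protein was given without adjuvant. Both groups are low, so look at what they share. Compare your strain, route and adjuvant with the protocol's, since much lactoglobulin work uses BALB/c or C3H mice, and C57BL/6 can respond less strongly. Check its endpoint definition too, because a different cutoff can shift titers severalfold.

The next possibility is an insensitive ELISA, which clean blanks don't exclude. This week, run one plate with a pool of your sera, comparing coating at 2 and 10 µg/mL and fresh secondary at your usual concentration and two to four times stronger. Develop duplicate sets for 10 and 20 minutes. Include naive serum and, ideally, a positive serum from whoever supplied the protocol. Make sure the secondary recognizes all IgG subclasses, since C57BL/6 mice make IgG2c instead of IgG2a. Add uncoated, blocked wells to check for binding to the BSA, and keep milk out of every buffer, because its lactoglobulin will compete for your antibodies.

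If the positive serum also falls short under your original conditions, the assay is the problem, so rerun all twelve under whichever conditions best separate immune from naive serum, with both groups on each plate. If it reaches its expected titer, your mice simply made less antibody. In that case, if your animal protocol allows, give everyone an identical third dose two to three weeks after the second, bleeding beforehand and 10 to 14 days later. Watch them for an hour afterward, as repeated protein doses can cause anaphylaxis.

I wouldn't read anything into the group difference yet. Six mice per group will only reveal a large effect, so compare log titers and use the spread to size the next study. Include a group primed with adjuvant alone next time, since a control peptide can itself lower titers and make the test peptide look helpful. Keep the current bleed as your main comparison, because further boosting can hide a priming effect.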